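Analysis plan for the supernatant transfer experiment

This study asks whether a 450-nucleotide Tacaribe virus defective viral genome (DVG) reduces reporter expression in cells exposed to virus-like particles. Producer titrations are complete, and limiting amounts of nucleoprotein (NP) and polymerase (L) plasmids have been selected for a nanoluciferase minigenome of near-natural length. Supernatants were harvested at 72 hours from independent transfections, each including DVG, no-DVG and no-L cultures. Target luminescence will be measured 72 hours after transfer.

The primary endpoint will be the ratio of DVG to no-DVG luminescence in untransfected targets. Targets overexpressing NP and L are unsuitable for this endpoint because their higher signal can show little inhibition even when minigenome packaging is reduced.

Each supernatant will also be applied to supplemented targets as a secondary condition, normalized to its own no-DVG control. Ratios will be calculated per transfection and summarized as geometric means with confidence intervals. The conditions will not be pooled. A primary ratio below one will count as carryover even if the secondary ratio is near one. That pattern will be reported as masking, for which prior evidence is limited and relief of competition is a likely but unproven cause.

A run will be valid only if the untransfected no-DVG signal clearly exceeds the no-L background and decreases with supernatant dilution. Any helpers needed to reach measurable signal will be area-scaled, titrated and retested by dilution.

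Particle-associated minigenome and DVG RNA will be quantified. Continued competition within targets will not be claimed without a comparison at matched minigenome input.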